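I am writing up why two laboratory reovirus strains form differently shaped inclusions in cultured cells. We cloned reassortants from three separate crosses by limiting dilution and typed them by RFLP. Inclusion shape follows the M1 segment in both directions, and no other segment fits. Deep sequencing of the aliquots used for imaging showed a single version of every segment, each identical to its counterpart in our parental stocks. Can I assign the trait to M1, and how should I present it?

A hasty verdict that these are merely digest-typed stocks would understate your evidence and send you back to needless purification. That worry applies when restriction patterns are the only description of a clone. Several particles may have founded it, the digest may miss one parent's version of a segment, and mutations may go unseen.

You have deep sequence data from the very aliquots you imaged. They show one version of each segment and no changes from the parents, so you can use the genotypes as they stand. Separate crosses and exchanges in both directions support the same reading.

Go ahead with the standard segregation analysis. Make a table with one row per clone, giving its cross, the origin of all ten segments and its inclusion shape. Count the mismatches between origin and shape for each segment, and show that only M1 has none. If you add Fisher's exact test, count independent clones as the observations and allow for testing ten segments.

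Then state that M1 determines the difference between these strains under your imaging conditions.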